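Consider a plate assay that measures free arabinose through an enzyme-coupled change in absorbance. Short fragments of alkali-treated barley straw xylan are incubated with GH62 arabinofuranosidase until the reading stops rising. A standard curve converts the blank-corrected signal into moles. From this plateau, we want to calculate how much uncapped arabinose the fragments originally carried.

The signal counts only residues that were released. Divide uncapped arabinose on singly substituted xyloses into an amount I with bare neighbouring xyloses and an amount C with arabinose or glucuronic acid on a neighbour.

Such neighbours can stop GH62 even when enzyme and time are plentiful. Its plateau is then R62 ≈ I, which looks complete while omitting C.

GH51 can release both classes, giving R51 ≈ I + C. Subtraction yields C ≈ R51 − R62.

The procedure follows directly. Digest equal aliquots separately with each enzyme until release levels off, subtract undigested blanks, and use R51 as the estimate. Include an isolated-arabinose substrate, since inactive GH62 would also create a gap. Agreement suggests isolated residues, whereas a GH51 surplus suggests crowding.

These relations are approximations. They leave out capped arabinose and are not established for doubly substituted xyloses, esterified fragments or polymers. Actual positions require NMR or tandem mass spectrometry. Because the underlying evidence is qualitative and differs among laboratories, test both relations on known isolated and adjacent substitutions before trusting the subtraction.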